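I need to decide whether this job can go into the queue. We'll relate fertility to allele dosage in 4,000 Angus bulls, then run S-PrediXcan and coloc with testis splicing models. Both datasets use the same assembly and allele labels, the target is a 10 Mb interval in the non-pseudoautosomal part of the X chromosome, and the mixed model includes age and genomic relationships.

Mismatched alleles are the usual hazard in merging datasets, but the shared labels cover that.

Counting copies gives me pause, because fertility defects are often recessive. Unaffected heterozygotes then drag down the slope, and genes get missed unless S-PrediXcan and coloc receive recessive statistics. But that requires three genotype classes, with the middle one off the line.

A bull has just one copy of this interval. Each variant divides the animals into two groups, and any coding that separates them gives the same test. Recessive scans would only repeat the answer. I'll submit the job as written and pass the ordinary dosage statistics to both tools.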